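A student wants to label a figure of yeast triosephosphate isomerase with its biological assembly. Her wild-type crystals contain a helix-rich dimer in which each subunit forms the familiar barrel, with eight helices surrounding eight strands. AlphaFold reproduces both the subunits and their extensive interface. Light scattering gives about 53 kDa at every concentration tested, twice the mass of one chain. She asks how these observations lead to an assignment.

Each chain forms a globular barrel whose core fixes its helices in place. Light scattering scales with concentration times molar mass, so dividing that mass by the chain mass gives only a count: 53/26.5 = 2. For long coiled coils, this leaves extended chains and folded-back bundles unresolved, because their packings can have similar energies. A barrel has no comparable alternative. With the fold settled and two subunits counted, only the interface remains, and the extensive crystal contact supplies it. She can label that dimer as the biological assembly without further shape measurements.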